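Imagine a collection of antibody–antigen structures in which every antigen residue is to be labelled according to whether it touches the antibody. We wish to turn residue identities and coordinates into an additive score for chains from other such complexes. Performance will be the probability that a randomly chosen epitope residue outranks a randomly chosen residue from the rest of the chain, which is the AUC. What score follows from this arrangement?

Begin with the labels. An antibody contacts a patch of mostly exposed residues. The negative class is the remainder, a mixture of surface and core. If a fraction q of negatives is buried, amino acid a has background frequency

B(a) = q C(a) + (1 − q) U(a),

where C and U are its frequencies among buried and exposed negatives.

Next, let E(a) be its frequency in epitopes. By Bayes' rule, observing a changes the log odds of epitope membership by

p(a) = log[E(a)/B(a)].

Estimate these frequencies within training folds divided by homology.

Because epitopes form patches, neighbours also supply evidence. Define

S(i) = Σ w(d) p(aⱼ),

summing over residues j whose Cα distance d from residue i is at most about 22 Å. The taper w(d) = 1 − 0.8d/22 runs from 1 to 0.2. These settings are practical choices that the algebra does not dictate. Apply no sequence smoothing.

Then form T(i) = S(i) − λH(i), where H counts neighbours in the half-sphere facing the side chain. Tuning λ and that radius gains about 0.01 AUC.

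Now consider the obvious alternative of using only exposed negatives. Since

p(a) = log[E(a)/U(a)] + log[U(a)/B(a)],

replacing B with U deletes the second term, which reflects how surface composition differs from the core-containing mixture. In practice, filtering does lower all-residue AUC: marginally at 1% relative accessibility, by a few hundredths at 5%, and by almost a tenth at 10%. Refitting the exposure term fails to restore it fully. The deleted signal is the likely explanation, but the identity does not prove this, as filtering also reduces the counts behind each estimate.

Lastly, where feasible, score biological assemblies and omit other known epitopes from the evaluation negatives, which together improve measured AUC modestly. The superiority of unfiltered tables is known for bound chains, and is not established for assemblies, unbound structures, nonlinear models, surface-only AUC or top-rank precision.

For the ranking posed here, estimate B from every non-epitope residue.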